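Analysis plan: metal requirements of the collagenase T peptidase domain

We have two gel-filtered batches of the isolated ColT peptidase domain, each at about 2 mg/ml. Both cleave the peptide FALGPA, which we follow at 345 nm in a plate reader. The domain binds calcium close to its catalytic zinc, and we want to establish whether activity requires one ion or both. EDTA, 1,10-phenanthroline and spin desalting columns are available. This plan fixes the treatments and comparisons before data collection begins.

We will strip the enzyme with EDTA and test rescue with zinc and calcium together. Phenanthroline appears more selective because it spares calcium, but overnight exposure at 10 mM costs this domain about half its activity, which neither metal nor the pair restores. That failure would tell us little about zinc dependence.

Each batch will be handled as follows.

1. We will incubate enzyme overnight at 4 °C with 10 mM EDTA, beside a mock without chelator.
2. We will desalt both into 250 mM Tricine, 400 mM NaCl, pH 8.2, without added metals.
3. Portions of each, at 0.1 mg/ml, will receive nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C.
4. We will assay about 10 µg/ml enzyme at 25 °C in matching buffers, using 0.03 to 3.5 mM FALGPA. An extra stripped portion will have 1 mM EDTA in the assay.
5. We will fit v = Vmax[S]/(Km + [S]) to independently repeated triplicates.
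6. We will divide each Vmax by that of the mock given both metals. Gel-filtered enzyme may be only half active, so an unsupplemented reference could double the apparent recovery.

We expect both metals to raise Vmax roughly fourfold over stripped enzyme, with little change in Km. Either metal alone will probably be indistinguishable from no addition. Substantial residual activity will not trigger further stripping, because it is expected even after overnight chelation. The assay containing EDTA will supply our lowest baseline, probably under a quarter of full activity.

Results are mixed between laboratories, so we will first pilot both chelators with all four additions and confirm our choice by recovery against the supplemented mock. Any buffer change will require retitrating zinc, which Tricine binds. Our conclusions will cover only this domain, this peptide and overnight treatment.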